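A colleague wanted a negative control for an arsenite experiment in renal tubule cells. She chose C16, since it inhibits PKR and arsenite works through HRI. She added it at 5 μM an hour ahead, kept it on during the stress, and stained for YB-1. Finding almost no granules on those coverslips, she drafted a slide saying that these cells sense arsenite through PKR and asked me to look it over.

The usual reasoning assigns a drug's effect to its labeled kinase, which overlooks everything else the drug does. Used this way, C16 can suppress granules while eIF2α stays fully phosphorylated. It also drives HuR and TIA-1 into the cytoplasm, as actinomycin D does, a change that accompanies suppression without being its proven cause.

I asked her to hold the slide, blot phospho-eIF2α, and stain HuR after C16 with and without arsenite. A nuclear-to-cytoplasmic mean intensity ratio below vehicle would show relocation. Persistent phosphorylation would mean the cells still sense arsenite.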